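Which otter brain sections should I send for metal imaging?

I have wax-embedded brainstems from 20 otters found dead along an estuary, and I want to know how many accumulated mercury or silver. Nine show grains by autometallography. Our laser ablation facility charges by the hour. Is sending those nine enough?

Send adjacent sections from all 20. Despite its sensitivity, the stain needs reactive inorganic deposits, while ablation also detects forms such as dietary methylmercury. Ablation can miss stainable traces, so neither screens for the other. In human locus ceruleus, limited evidence suggests half or more of unstained cases map positive, usually for silver. Otters may differ, so calculate your own fraction among the eleven negatives. Before attributing grains to mapped silver, restain a neighbouring section after potassium cyanide treatment, observing cyanide precautions. Disappearance supports silver, while survival suggests mercury or bismuth.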